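A splicing reporter is meant to reveal whether a short sequence changes where RNA is cut and rejoined. Each candidate is judged against a neutral insert. If that insert happens to carry a suppressing motif, candidates that suppress equally well are recorded as doing nothing.

Geochemists estimate weathering products by extracting weathered rock and deducting the yield of freshly crushed rock. The fresh material can give more, probably from surfaces exposed by crushing, so new products go uncounted. Each method deducts a baseline that already contains something like the effect.

**Worked case.**

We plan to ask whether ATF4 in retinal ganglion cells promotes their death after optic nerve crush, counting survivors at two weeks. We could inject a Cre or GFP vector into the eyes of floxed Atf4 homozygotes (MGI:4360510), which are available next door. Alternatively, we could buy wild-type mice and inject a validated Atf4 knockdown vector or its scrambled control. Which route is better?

The first route offers more complete removal, but its baseline is an altered gene. The loxP cassette stands where the neutral insert and the crushed surfaces stood. Any deficiency that it causes is shared by the GFP eyes, so ATF4 could be wrongly cleared of killing neurons.

Choose the knockdown. MGI:4360510 has been found to act as a null without Cre, because its cassette disrupts the first splice donor. The evidence is from one colony and doesn't include retinal protein, but a body-wide defect is probable. Adding wild-type controls would not make such a defect specific to the retina.

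Reconsider the floxed stock only after sequencing its junctions and showing that Cre-negative homozygotes induce as much ATF4 in injured retina as wild-type littermates. Otherwise, proceed in wild types, confirming knockdown after injury.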